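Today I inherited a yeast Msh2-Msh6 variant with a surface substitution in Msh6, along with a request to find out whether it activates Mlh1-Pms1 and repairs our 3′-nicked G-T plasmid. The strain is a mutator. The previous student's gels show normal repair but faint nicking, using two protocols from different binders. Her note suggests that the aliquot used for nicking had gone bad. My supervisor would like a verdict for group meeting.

Before purifying anything again, I need the real salt concentration in each protocol. An activation defect can vanish at 100 mM KCl and be severe at 140 mM, so both gels could be right. Showing that repair needs active Mlh1-Pms1 would not settle this, because concealed defects pass that control too.

For each stage I will add up concentration times volume for every ingredient, protein stocks included, and divide by the reaction volume. Then I will set both assays to 100 and 140 mM total, always with wild type alongside. If wild type falters at 140, I will back down to the highest level it fully tolerates. Exo1 must stay low enough that repair needs Mlh1-Pms1.

I want three independent runs, each scored as (variant − blank)/(wild type − blank). If extra salt reduces the variant's relative repair and less salt restores its nicking, I will report a salt-sensitive defect. That pair of concentrations rests on a single mutant, so mine may behave differently. Even if it passes everywhere, the mutator phenotype keeps me from calling it proficient.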